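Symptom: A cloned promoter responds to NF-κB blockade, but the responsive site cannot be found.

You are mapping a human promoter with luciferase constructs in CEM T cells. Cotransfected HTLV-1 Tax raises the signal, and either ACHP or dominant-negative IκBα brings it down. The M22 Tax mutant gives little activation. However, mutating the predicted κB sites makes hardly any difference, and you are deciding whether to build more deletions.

Possible cause: The blocked wells contain less Tax. NF-κB activity can prolong the life of Tax protein in T cells, so all three treatments may dim a promoter that Tax activates by another route. This can happen with normal Tax mRNA and an NF-κB-independent expression vector. Not every laboratory sees it, so test your own lysates.

Remedy: Before cloning anything else, quantify Tax in the lysates used for luciferase, on a blot within its linear range. If levels match, this cause is excluded.

If Tax is lower, dilute the wild-type plasmid in untreated cells at constant total DNA, and graph reporter activation against measured Tax. For each blocked or mutant sample, divide (observed fold activation − 1) by (fold activation expected at that Tax level − 1). Avoid simply normalizing to the Tax band, since the response need not be proportional.

Interpretation: A ratio around one means that Tax shortage could explain the drop. A much smaller ratio justifies pursuing NF-κB. If the curve predicts almost no activation, you cannot tell.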